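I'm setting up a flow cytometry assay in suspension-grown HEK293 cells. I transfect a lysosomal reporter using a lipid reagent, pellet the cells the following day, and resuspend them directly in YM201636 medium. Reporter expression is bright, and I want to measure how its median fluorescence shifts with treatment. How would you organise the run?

Each fluorescence shift depends on the soluble inhibitor surrounding the cells. Your pellet retains liquid containing transfection reagent, which can precipitate YM201636 and shrink that shift.

Gently resuspend in warm, drug-free complete medium, spin, and discard the supernatant. Do this at least three times for all tubes, including controls, before adding inhibitor made up in unused medium.

The evidence for three washes is informal, so examine an aliquot microscopically for crystals alongside transfected vehicle cells, and compare vacuolation in treated mock-transfected and untransfected samples. Crystals or a blunted mock response call for further washing.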